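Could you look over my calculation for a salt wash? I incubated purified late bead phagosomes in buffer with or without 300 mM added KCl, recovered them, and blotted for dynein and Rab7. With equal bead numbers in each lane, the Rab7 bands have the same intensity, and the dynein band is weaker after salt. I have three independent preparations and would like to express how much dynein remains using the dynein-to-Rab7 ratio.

Dividing by Rab7 is the standard approach, and its weakness is that a treatment may remove Rab7 too. Cholesterol extraction can strip isolated late phagosomes of roughly half their Rab7 and flotillin while leaving dynein bound but more scattered. Dynein then appears to double, even as transport falters. Reports of that behavior are mixed, so the reference needs checking per bead under each treatment.

Your lanes already provide that check. Equal numbers of beads gave equal Rab7, so go ahead with your ratio.

Use exposures within the linear range and subtract local background from each band. For each preparation, calculate:

Fraction of dynein retained = (dynein/Rab7 after salt) ÷ (dynein/Rab7 after buffer).

Multiply by 100 for the percentage remaining, and show all three values with their mean and spread. Keep each salt sample on the same blot as its control so that transfer and exposure are comparable. You can read a value reproducibly below 100% in the ordinary way, as dynein removed by the wash.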